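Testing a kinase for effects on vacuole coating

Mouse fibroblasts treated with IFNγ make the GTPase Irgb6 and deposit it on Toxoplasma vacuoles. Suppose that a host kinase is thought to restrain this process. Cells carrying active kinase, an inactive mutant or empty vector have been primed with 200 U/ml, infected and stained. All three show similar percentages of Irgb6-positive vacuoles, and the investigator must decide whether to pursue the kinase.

These counts leave the question open. Heavy priming may produce more GTPase than the kinase can handle, and a vacuole can lose much of its coat while remaining positive. Further replicates correct neither fault.

Begin by treating control cells with 0, 0.1, 0.3, 1, 3, 30 and 200 U/ml IFNγ for 24 hours. Plot loading against dose and choose points on the rising portion. The most important is the lowest with dependable signal, which may lie near 0.3 U/ml. Compare the three constructs at these doses and at 200 U/ml, confirming similar Irgb6 expression.

Locate 20–40 vacuoles per condition per experiment by phase contrast, and record their background-subtracted intensities at a fixed, unsaturated exposure. For each dose, calculate the reduction as 1 − (mean active intensity / mean control intensity), with confidence intervals across experiments.

A reduction that needs catalytic activity and shrinks as priming increases points to a masked effect. Unchanged intensity throughout the responsive range is a convincing negative. The suggested doses rest on limited evidence, so let your own curve decide.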